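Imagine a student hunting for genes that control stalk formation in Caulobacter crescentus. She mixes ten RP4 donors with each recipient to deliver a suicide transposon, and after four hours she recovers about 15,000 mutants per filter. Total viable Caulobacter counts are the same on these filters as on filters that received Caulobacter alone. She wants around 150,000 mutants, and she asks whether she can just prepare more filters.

She should repeat the same mating on about a dozen filters, pool the mutants and count unique insertions by sequencing. When would we advise otherwise? Suicide vectors generally lack entry exclusion, so surplus donors can kill recipients through repeated mating. Where that happens, expressing trbK from the incoming DNA saves cells and improves yield. But look at her viable counts. They match with and without donors, so there is no appreciable killing to prevent. Ten filters should roughly reach her target, two more give her a margin, and her vector can stay as it is.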